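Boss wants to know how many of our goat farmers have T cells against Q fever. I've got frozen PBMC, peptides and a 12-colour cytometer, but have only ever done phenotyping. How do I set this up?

I'd use an activation-induced marker assay, which is essentially phenotyping after overnight culture.

Thaw the PBMC, rest them for a few hours, and plate one million per round-bottom well in 200 µL RPMI with 5% human AB serum. Give each donor peptide wells (1 to 2 µg/mL per peptide) and matched DMSO wells, both in duplicate, plus a PHA positive control. After 20 to 24 hours at 37°C, stain for viability, CD3, CD4, CD8, CD14/CD19, OX40, CD137 and CD69. Aim for 100,000 CD4 events, scoring OX40+ CD137+ CD4 cells and CD69+ CD137+ CD8 cells.

Pilot on a few people with confirmed past Q fever and around 20 seronegative people without livestock contact. Then fix your responder definition before testing the farmers. A reasonable start is three times background, at least 20 positive events, and a background-subtracted frequency above the unexposed group's 95th percentile. Include an aliquot from one known responder in every run.

Report the percentage responding with a confidence interval, alongside phase I and II serology and any vaccination history. Antibody and T cell results won't always agree.

Responses to Coxiella peptides can be faint years after exposure. If your known positives barely register, expand the cells with peptides and IL-2 for about ten days, then run an interferon gamma ELISpot. That improves sensitivity but no longer measures the original frequency.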